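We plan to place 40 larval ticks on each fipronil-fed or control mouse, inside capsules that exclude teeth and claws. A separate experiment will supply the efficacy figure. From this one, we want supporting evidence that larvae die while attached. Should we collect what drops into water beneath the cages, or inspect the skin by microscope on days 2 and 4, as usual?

Most people would worry that grooming could kill the larvae, but your capsules prevent that.

Repeated inspection does resemble a riskier practice, judging traffic from whatever is present, where inflow can disguise outflow. Dye inside fly cells, for example, can reach normal levels when uptake and release are both impaired. Likewise, subtracting tick counts overstates efficacy, because newly visible larvae conceal the departure of fed ones.

That error arises only when you turn the counts into completed meals. You are asking whether larvae die in place, and a dead larva with its mouthparts embedded shows this directly, whatever its neighbours have done. One found in the water cannot tell you where it died.

Use the microscope as usual. Inspect both groups on both days, record dead, shrivelled larvae still fixed to each mouse, and report them as evidence of death during attachment.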